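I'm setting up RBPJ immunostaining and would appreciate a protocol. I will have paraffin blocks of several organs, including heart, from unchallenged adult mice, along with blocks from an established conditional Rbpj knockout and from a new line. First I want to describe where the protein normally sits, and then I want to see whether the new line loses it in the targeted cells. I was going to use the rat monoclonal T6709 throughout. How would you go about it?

The most useful change is to add a total-RBPJ antibody. T6709 gives next to no signal in unchallenged adult mouse heart, although RBPJ is present in myocytes and non-myocytes alike. You could miss its normal distribution and mistake an intact animal for a knockout. Injured hearts stain strongly with the clone, without much change in total-RBPJ staining. It may recognize RBPJ in a complex with activated Notch, or it may just be a weaker detector.

1. Obtain Cell Signaling's rabbit monoclonal against total RBPJ. I believe D10A4 is the clone you want, and you may find it under the name RBPSUH.
2. Cut consecutive sections from each undeleted organ. Other groups' experience is mixed, and your remaining organs could go either way, so each needs its own comparison of the two antibodies.
3. Dewax and rehydrate. For the rabbit antibody, perform heat retrieval at pH 9, block with 5% BSA, and incubate overnight at 4 °C at 1:300 or 1:2,000. Wash, apply anti-rabbit detection and counterstain the nuclei.
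4. Stain the neighbouring sections with T6709 and anti-rat detection. Include a no-primary slide for each detection system.
5. Examine the undeleted tissue first. The cell type you intend to score must have distinct nuclear staining, or its blankness in a mutant will tell you nothing.
6. Test both antibodies on the established knockout. The signal must disappear from cells known to be deleted. The rabbit antibody is my best bet for this job, but it has to pass this step as well.
7. Stain the new line beside matched controls, and count positive nuclei in the targeted population with the genotypes concealed.

Retain T6709 only for organs where it is also clear and specific. Everywhere else, draw the normal map with the rabbit antibody, and use it to score the new line once it passes steps 5 and 6.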